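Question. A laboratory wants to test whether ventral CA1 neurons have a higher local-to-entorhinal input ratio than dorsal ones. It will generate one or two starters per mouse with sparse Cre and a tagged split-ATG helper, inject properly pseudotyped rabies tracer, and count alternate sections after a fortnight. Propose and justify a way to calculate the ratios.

Model answer. The method needs an engineered component to be unresponsive without its trigger. Engineering often weakens a response without abolishing it, and what persists is mistaken for the intended signal. A plant hormone receptor redesigned for a synthetic chemical, for example, still answers faintly to high doses of the hormone, probably through leftover affinity.

Here, cells without Cre probably make enough TVA receptor to take up tracer, but not enough tag to reveal why. Neither split-ATG design nor pseudotyping prevents this labelling. It is confined to the injection area and can equal a starter's local yield, so both ratios will read high, and the site with fewer entorhinal cells could falsely seem more locally connected.

Prepare several no-Cre controls at each set of coordinates, with the same batches, doses, section sampling and fortnight's survival. Verify that they have no distant labelling. For each site, calculate (mean local count − mean control count)/mean entorhinal count, excluding starters. Then recalculate every brain with its site's highest control count, and accept a dorsal-ventral difference only if it persists.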